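A biochemist screening bacterial extracts for proteins that bind the messenger pppGpp would assume that real binders clear the hit threshold. Some fall just short, probably because GTP-binding proteins raise the background. Retesting only the hits never finds them, but rescreening everything with unlabelled GTP can.

Brain imagers trust a threshold too. Their software discards dim parts of a scan as lying outside the brain, so cortex darkened by EEG equipment goes untested and looks inactive. In both cases a cutoff removes true signals before anyone examines them.

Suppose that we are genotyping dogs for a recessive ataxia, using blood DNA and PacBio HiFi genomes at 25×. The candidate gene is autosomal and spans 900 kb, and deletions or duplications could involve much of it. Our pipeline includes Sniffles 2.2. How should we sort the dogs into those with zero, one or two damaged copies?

Our cutoff is the depth filter that Sniffles applies above 50 kb, and our background is uneven coverage. In human Nanopore data, defaults can call one deletion while rejecting a larger one on the opposite allele. Suspect the same in dogs, where it would turn two damaged copies into one, and test a known positive. Unlike the binding screen, this job needs more than a second pass, because large gains can remain uncalled after tuning and realignment.

1. Record single-call dogs as undetermined.
2. For every dog, plot binned depth over the gene and a few megabases on each side.
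3. Rerun with `--long-del-coverage 1.5`, confirming new deletions by junction reads and a depth ratio near 0.5.
4. Assess gains from depth, expecting about 1.5 for a duplication.
5. Phase paired variants before reporting two damaged copies.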